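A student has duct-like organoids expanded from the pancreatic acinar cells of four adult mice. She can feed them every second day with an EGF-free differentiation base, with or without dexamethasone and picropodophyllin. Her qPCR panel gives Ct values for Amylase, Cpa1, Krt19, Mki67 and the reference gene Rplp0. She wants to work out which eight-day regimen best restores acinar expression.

Final enzyme expression reflects two successive processes, initiation and maturation. Constant dosing assumes that a drug helps both. These two drugs promote initiation but impede maturation, for reasons still unresolved.

Let E be the enzyme mRNA level after feeding 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2. Complete changes to plain base on days 4 and 6 allow a further G-fold rise, giving EG on day 8. Adding one drug back over that interval multiplies the outcome by s, giving EGs.

With efficient PCR, expression is proportional to 2^(−ΔCt), where ΔCt = target Ct − Rplp0 Ct. Dividing the outcomes cancels their shared history:

Withdrawal benefit = 1/s = 2^(ΔCt of add-back − ΔCt of pulse).

For dexamethasone, s is below 1 for Amylase and Cpa1. For picropodophyllin, this holds at least for Amylase. Both therefore belong in days 0–4 only, although the argument does not prove that cutoff optimal.

She should calculate the benefit per mouse from the enzyme genes. Krt19 and Mki67 decrease under pulsed and constant dosing alike, so their decline cannot decide the question.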